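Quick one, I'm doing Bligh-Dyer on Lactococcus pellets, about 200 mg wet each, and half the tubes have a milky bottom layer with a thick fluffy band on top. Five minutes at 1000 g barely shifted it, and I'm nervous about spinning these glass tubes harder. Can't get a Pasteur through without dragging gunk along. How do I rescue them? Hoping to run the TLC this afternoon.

That's most likely an emulsion held together by protein and cell debris, with the solvent ratio slightly off. Check that you ended at 2:2:1.8 chloroform:methanol:water, counting each pellet as about 0.16 mL of water, and top up whatever is short. Then add about 50 µL of saturated NaCl per mL of upper phase, invert gently and spin for 15 to 20 minutes at the same 1000 g. Do this at room temperature, since chilling clouds the chloroform.

If a tube stays milky, add methanol 0.1 to 0.2 mL at a time and respin. If it clears but the band stays thick, there's too much material for the volume, so split it between two tubes and add more of all three solvents in the same ratio.

The band will shrink to a disc but won't vanish. Go down the wall while gently bubbling air out of the Pasteur, and leave the last 10% behind. If amounts matter, re-extract all the tubes once with chloroform.

For anything still dirty, pass the lower phase through chloroform-rinsed glass wool and rinse it through with 2:1 chloroform:methanol. A faint haze is just water, so add a little methanol and dry under nitrogen. You should be spotting in an hour or so. Next time, spin out the debris while the mixture is still one phase.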